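A cell biologist naturally assumes that blocking lysosomal digestion with bafilomycin will trap a doomed protein in lysosomes. But the drug's target pump also acidifies the Golgi. After long treatment, a Golgi protein can accumulate there, probably because its exit stalls, and its usual delivery to lysosomes is underestimated.

A neurophysiologist expects blocking N-type calcium channels to reduce calcium entry into a dendrite. Yet these channels also activate potassium channels that end the voltage spike. Blocking them widens the spike, and total entry can rise.

In both cases, the blocker changes a second process that feeds the measurement, concealing the contribution being sought.

**Exercise**

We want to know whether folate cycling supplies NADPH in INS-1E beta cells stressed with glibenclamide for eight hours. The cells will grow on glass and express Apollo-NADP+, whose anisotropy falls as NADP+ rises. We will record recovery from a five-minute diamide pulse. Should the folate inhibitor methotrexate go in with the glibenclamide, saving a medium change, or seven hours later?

**Solution**

The sensor reports both the making and the reduction of NADP+. Methotrexate is meant to limit reduction, but over hours it can also inhibit NAD kinase, the maker. Like Golgi exit, this step lies upstream. Like the wider spike, its disturbance opposes the expected change. If stress cannot build extra NADP+, none is stranded by the folate block, and the pathway looks idle. Here, unlike in the dendrite, timing offers a way to separate the two actions.

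Choose the later addition. In zebrafish, a final hour of 50 µM methotrexate lowers the recovery plateau without detectably changing the half-time, whereas co-treatment erases the deficit, possibly through the kinase. Keep all eight hours of stress, since the adaptation may need them. The timing must be re-established for INS-1E cells, so pilot late methotrexate against vehicle and co-treatment, scoring the plateau separately. If the same masking occurs, only the late group should finish below baseline.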